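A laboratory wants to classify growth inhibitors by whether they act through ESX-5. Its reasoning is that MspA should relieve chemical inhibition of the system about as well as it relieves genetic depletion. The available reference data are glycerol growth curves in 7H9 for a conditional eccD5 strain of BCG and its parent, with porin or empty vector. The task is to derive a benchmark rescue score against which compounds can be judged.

As a simple model, write the repressed porin strain's growth as G = W × R × M. Here W is the growth of wild type carrying the porin, R is the true fractional rescue, and M is the fraction of growth remaining after metal inhibition.

The obvious score, G/W, equals R × M. The metal term does not cancel, because wild type with MspA escapes the inhibition. Dividing by the unrepressed porin strain is also unsafe, since it can be inhibited too, by an amount that need not be equal.

Thus M must be brought near one experimentally. Copper and zinc at 7H9 concentrations each lower it, so removing copper still leaves M below one. Standard iron does not lower it. It follows that the base must be made without both copper and zinc, with 40 mg/L ferric ammonium citrate if needed.

Regrow every strain in that medium with matched antibiotics. Take G/W as the benchmark once unrepressed porin and vector cultures agree, the repressed vector culture stalls, and EccD5 depletion and PDIM retention are confirmed. These premises come from one M. tuberculosis strain, so test them in BCG with single-metal additions.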